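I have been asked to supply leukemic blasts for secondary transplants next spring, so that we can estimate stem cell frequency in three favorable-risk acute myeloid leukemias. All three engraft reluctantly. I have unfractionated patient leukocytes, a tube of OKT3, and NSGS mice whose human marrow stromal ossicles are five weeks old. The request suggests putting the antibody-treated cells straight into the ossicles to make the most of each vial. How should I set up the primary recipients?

Everything downstream requires these mice to stay well for about 30 weeks, and OKT3 is my only protection against the patients' T cells. That protection can fail with local injection, letting graft-versus-host disease develop before a slow AML yields any blasts. I would gain little for that risk, because intravenous cells settle in ossicles about as well, even in unirradiated hosts.

I will therefore use the vein. Each mouse gets 0.4–1.0 million leukocytes, incubated for 15–30 minutes with 1 µg OKT3 per million cells and left unwashed.

Alongside regular weights and clinical checks, I will bleed monthly. My thresholds are 1% human CD45-positive cells carrying CD33, CD34 or CD14 for leukemia, and 1% carrying CD3 for T-cell expansion and closer observation. I will harvest ossicles individually even when blood is negative, sort blasts, and verify mutations and allele frequencies against the input before transplanting onward.

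Support for this is limited and other groups report mixed results. I will check early CD3 counts here before ordering secondary recipients.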